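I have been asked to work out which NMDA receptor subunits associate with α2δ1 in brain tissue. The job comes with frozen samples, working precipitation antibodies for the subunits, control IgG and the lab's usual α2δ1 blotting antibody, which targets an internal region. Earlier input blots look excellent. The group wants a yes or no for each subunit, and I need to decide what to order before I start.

I should score every pull-down with two more antibodies, one to the α2 N terminus and one to δ1. Our usual reagent would be cheaper, but I couldn't trust a "no" from it. Its input band only tells me that it sees some of the α2δ1 present. If it sees the pool on NR2A and misses those on NR1 and NR2B, I will report selectivity that doesn't exist.

That means three blots from each reduced eluate, all with input and IgG lanes. I'll need gradient gels and 0.2 µm PVDF so that I keep the little δ1 chain.

My "yes" will mean that both new probes beat IgG across repeats, regardless of the old one. My "not detected" will mean that all three failed although the bait came down well.

There isn't much evidence on how often this happens, so I'll compare unsaturated internal-to-N-terminal ratios between baits, then reload for equal N-terminal signal. Different sugars might be responsible. I can see whether PNGase F restores a missing band, but that idea is too uncertain to substitute for buying the antibodies.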